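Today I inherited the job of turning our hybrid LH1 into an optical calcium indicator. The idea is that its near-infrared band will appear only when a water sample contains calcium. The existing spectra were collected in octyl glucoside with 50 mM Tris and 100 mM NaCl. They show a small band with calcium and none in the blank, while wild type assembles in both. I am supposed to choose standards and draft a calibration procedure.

Weakly associating LH1 polypeptides can lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M. Our NaCl alone contributes 0.10 M, so the clean blank may depend on salt. If it does, a calibration could shift with the salinity of each assay mixture. Wild type offers no reassurance, because it tolerates such buffers.

Before choosing standards, I will dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL and leave the pH unadjusted. From I = ½Σcz², where c is molarity and z is charge, that gives about 0.015 M. I will reconstitute portions with no addition, with 5 mM CaCl₂, and with 15 mM NaCl to match the calcium salt's ionic strength. After chilling to 4 °C, I will compare LH1 against free pigment.

If the blank develops a band, calcium only enhances assembly, and I must calibrate against that background at fixed ionic strength. If it stays empty, I can claim that only for these conditions. Salt tolerance is barely characterized for such hybrids, so I will measure ours across the range our samples would introduce.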